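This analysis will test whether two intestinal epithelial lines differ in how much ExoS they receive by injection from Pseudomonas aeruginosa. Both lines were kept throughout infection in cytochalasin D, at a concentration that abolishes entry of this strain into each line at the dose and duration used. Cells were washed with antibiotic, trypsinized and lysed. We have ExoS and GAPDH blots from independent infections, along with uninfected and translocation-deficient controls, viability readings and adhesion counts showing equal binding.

We will treat the trypsin-resistant ExoS band as a measure of injection. That reading becomes unsafe when host lines engulf different numbers of bacteria, because effector carried or secreted by those bacteria also escapes digestion. Here entry is blocked in both lines under the assay conditions. Separate scoring of internal and external bacteria is therefore unnecessary, and the ordinary analysis applies.

1. We will review viability before examining the bands. Infections with substantial membrane damage will be excluded by the same rule for both lines, since leaky cells can lose effector or admit trypsin.
2. We will inspect the controls. Uninfected lanes should lack the ExoS band, and translocation-deficient lanes should show little or none. A failed control will require repeating that infection.
3. We will quantify ExoS and GAPDH from exposures within the linear range, subtracting local background identically in every lane.
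4. We will divide each ExoS value by its GAPDH value, after confirming that GAPDH per cell is comparable between the lines. Binding is equal, so no adjustment for adhesion is planned.
5. For each infection, we will divide the normalized signal in the first line by that in the second, using samples run on the same membrane.
6. We will average the logarithms of these ratios, calculate a 95% confidence interval using the t distribution, and convert both back to fold differences. Each independent infection will count as one replicate, and repeated gels will be averaged within it.
7. We will plot every ratio with the overall estimate. An interval excluding one will be taken as support for a difference in injection. Otherwise we will report the range of differences compatible with the data.

The conclusion will specify the strain, dose and duration, and will state that it applies to cells treated with cytochalasin D.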